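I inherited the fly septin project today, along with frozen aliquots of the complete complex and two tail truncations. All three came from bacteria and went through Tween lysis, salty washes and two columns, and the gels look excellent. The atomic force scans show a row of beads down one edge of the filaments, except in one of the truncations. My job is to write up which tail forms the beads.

First I need to assay all three stocks for lipid. I'll extract them with chloroform and methanol alongside plain buffer and a lipid-spiked control, then request mass spectrometry for bacterial phospholipids and Tween, with standards to establish sensitivity.

Naming the missing tail is tempting, but cutting it off also removes whatever it carries, and passengers line up as regularly as their seats. Salt won't break hydrophobic contacts, columns can pass bound lipid along, and my gels wouldn't reveal it. This is only a suspicion so far, so my draft will say "tail-dependent features" until the chemistry is back.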